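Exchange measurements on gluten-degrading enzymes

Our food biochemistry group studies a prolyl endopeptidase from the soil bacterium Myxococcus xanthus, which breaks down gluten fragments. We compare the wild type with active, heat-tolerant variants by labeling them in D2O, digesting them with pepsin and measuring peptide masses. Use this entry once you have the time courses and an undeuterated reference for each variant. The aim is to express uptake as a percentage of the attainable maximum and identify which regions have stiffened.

Make each fully deuterated control both with and without inhibitor. Guidanine alone may not stop a protease before it cuts itself, even when it normally accepts only short substrates. Unfolded molecules probably become substrates for those still working, and later changes to quenching or digestion cannot undo the damage.

1. Saturate the folded enzyme with a tight-binding active-site inhibitor. Begin with a 13-fold molar excess for 30 minutes at 25 °C. Protection has to be in place before unfolding starts.
2. Assay the remaining activity. That dose is borrowed from native binding work with a very potent covalent inhibitor and may be insufficient for yours.
3. Set up a matching tube with solvent only. Covalent inhibition can conceal the catalytic peptide, and this tube supplies its value if it stays intact.
4. Dilute both into deuterated buffer containing reductant and 6 M deuterated guanidine, and leave them for about three hours at 25 °C. Match the labeling reactions' deuterium fraction so that the maximum is comparable.
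5. Quench and run both like the samples, for example at pH 2.5 with 2 M guanidine and 20 mM DTT, to keep back-exchange equal.
6. Compare intensities with the reference. Losses of proline- or alanine-containing peptides that inhibitor prevents indicate self-cleavage. Losses from both tubes suggest incomplete inhibition, aggregation or altered pepsin digestion. If unsure, search an undeuterated mock control without cleavage restrictions to find new termini.
7. Confirm that shared peptides have matching centroids, because you will draw values from both tubes.
8. Compute 100 × (m − m0)/(mFD − m0) from the labeled (m), undeuterated (m0) and fully deuterated (mFD) centroids. Use the inhibited tube for vulnerable peptides. Where neither tube serves, report uncorrected uptake, which still allows identical peptides to be compared between states.

This precaution rests on qualitative evidence from one enzyme, so let step 6 decide whether yours is affected. Omit it for catalytically dead variants and nonproteolytic proteins.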